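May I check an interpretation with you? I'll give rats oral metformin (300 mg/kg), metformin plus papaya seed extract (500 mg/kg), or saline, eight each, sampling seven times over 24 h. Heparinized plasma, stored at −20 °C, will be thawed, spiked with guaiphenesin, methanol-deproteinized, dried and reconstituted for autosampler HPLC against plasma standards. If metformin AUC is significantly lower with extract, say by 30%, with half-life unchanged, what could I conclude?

A 30% difference first has to be weighed against the assay. Metformin is stable in frozen plasma, nonvolatile and barely protein-bound, and ordinary workup losses are shared by both groups and the plasma standards. An extract metabolite hidden under guaiphenesin could lower the area ratio, but it would have to enlarge that peak by about 43% across the main part of the curve. That is unlikely with a normal internal standard spike, and would be evident in the raw peak areas.

The other risk is reading too much into the half-life. Oral AUC equals bioavailability times dose divided by clearance, so the result requires either 30% lower bioavailability, about 43% higher clearance, or some combination. Higher clearance would tend to shorten the half-life, so an unchanged value favours lower bioavailability. This also fits metformin's incomplete, transporter-dependent absorption and the high concentration of extract in the gut. However, its terminal slope can reflect slow absorption or release from tissues, so unchanged half-life does not prove unchanged renal clearance.

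The supported conclusion is that papaya seed extract reduced systemic metformin exposure by about 30% at these doses in rats, with no detectable change in terminal half-life. This is a pharmacokinetic interaction, most plausibly through reduced absorption. Confirming that mechanism would take urinary recovery or an intravenous metformin arm, and any effect on glucose control would need its own measurement.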